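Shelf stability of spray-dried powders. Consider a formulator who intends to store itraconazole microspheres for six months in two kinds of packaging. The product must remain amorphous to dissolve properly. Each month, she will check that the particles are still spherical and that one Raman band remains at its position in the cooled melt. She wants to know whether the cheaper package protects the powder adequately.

Compare the entire spectrum with the cooled melt's, allowing for excipients, and run powder diffraction on both fresh and stored microspheres. Include 2850–3100 cm⁻¹, watching for added or narrowed bands.

A sphere can contain crystals, and a crystal form outside the reference set can share the melt's marker. Dried (S)-ibuprofen precipitate contains such a form. It may originate in the liquid, or it may develop during recovery and drying. An unchanged band and outline therefore cannot certify itraconazole.

The formulator should accept the cheaper package only if its powder retains the full spectral match and shows no crystalline reflections.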